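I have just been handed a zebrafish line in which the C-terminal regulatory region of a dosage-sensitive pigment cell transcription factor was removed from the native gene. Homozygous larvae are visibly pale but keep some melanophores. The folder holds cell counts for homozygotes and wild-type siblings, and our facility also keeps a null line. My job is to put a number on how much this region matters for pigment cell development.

I could simply divide the counts, but that assumes both groups make equal amounts of the factor. If this region helps turn down its own gene, homozygotes might have double or triple the protein, and some surviving melanophores could owe their existence to that surplus. Pale larvae could still be partly rescued larvae.

So I will cross deletion carriers with null carriers this week, alongside the usual incross. I need an antibody against a retained region and null larvae for background. In cells at the same stage, I will take geometric mean fluorescence and work out (mutant − null)/(wild type − null). Whichever of the homozygote and the deletion-over-null lands closer to one becomes my main comparison with wild type.

I will count melanophores in both, plus null heterozygotes in case one copy is simply too little. Less protein and fewer cells in deletion-over-null fish, with nearly normal null heterozygotes, would point to compensation. The precedent is a single mouse factor, so my staining has to decide. If abundance is unchanged, the existing counts will do.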